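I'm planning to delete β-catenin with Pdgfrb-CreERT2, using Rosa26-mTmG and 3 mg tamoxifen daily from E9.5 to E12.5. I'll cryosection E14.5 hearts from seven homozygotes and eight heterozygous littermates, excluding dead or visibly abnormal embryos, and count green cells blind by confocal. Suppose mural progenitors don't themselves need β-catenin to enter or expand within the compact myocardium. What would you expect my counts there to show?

My first thought is that the counts should be about the same. The reporter marks recombined cells whether or not they have lost β-catenin, so if they can enter and expand without it, they should populate the compact myocardium normally in both genotypes.

What could undo that? Four days of 3 mg tamoxifen is hard on a pregnancy, but Cre-positive littermates share both the drug exposure and any Cre toxicity. The more relevant thought is that Pdgfrb is active well beyond the heart, so homozygotes could have vascular or other defects that delay development and lower the counts indirectly. That would need a delay large enough to reduce myocardial colonisation while leaving the embryo looking normal. You are excluding dead and visibly abnormal embryos, and collecting only two days after the last dose, so I would not predict a substantial effect by that route.

Could the supply of progenitors fail earlier? Endocardial cells need β-catenin to form cushion mesenchyme, but this driver should act mainly once they have become mesenchymal, after that step. Entry from the epicardium is already covered by your assumption.

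So the simple reading holds. I would expect similar numbers of green cells per area of compact myocardium, at similar depths, in the seven homozygotes and eight heterozygotes. With each embryo as one replicate, you should see overlapping values, with scatter from recombination efficiency and litter.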